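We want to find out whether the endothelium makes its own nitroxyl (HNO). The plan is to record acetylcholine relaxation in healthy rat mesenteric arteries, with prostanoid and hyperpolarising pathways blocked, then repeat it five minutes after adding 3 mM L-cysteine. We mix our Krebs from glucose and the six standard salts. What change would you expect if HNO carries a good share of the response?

You are estimating a mediator's share from how much of the response a scavenger removes. Subtraction of this kind understates the share whenever the scavenger is ineffective under the assay conditions, because whatever survives gets credited to something else.

Here the credit would go to nitric oxide. Your Krebs has no chelator, and in that setting cysteine can fail in these arteries even against HNO supplied deliberately as Angeli's salt. Oxidation by trace copper is the probable reason, but it hasn't been established. Whether endothelial HNO escapes too is uncertain, so you might see little change and wrongly dismiss it.

EDTA restores the inhibition of Angeli's salt, so keep about 26 µM in the buffer from dissection onward. In neighbouring segments, confirm that cysteine inhibits that donor, and repeat this check in any disease group you add. Then compare complete acetylcholine curves. Inhibition may appear as a rightward shift, or as a lower maximum with no clear change in pEC50. Either would support a role for HNO without proving it, while an unchanged curve is informative only if the Angeli's salt control has worked.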